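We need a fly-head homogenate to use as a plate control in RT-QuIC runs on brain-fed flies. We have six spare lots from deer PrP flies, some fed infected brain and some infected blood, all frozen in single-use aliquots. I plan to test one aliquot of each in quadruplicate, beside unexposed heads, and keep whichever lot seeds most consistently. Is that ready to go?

Best answer. Repeated thawing is the usual concern with controls, but your single-use aliquots take care of it.

You are applying one test across different starting materials, and a test that suits one can overlook another. Flies fed infected brain give seeding, while those fed infected blood decline and die early without any that is detectable, possibly because blood prions are scarce or propagate differently. Anyone diagnosing the blood donors would need climbing and survival against matched controls.

Your blood lots will probably be negative too, but that misleads only if you read it as absence of infection. You want a homogenate that seeds, and a lot that doesn't is useless to you whatever else it contains. Run the plate and keep the most consistent lot.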